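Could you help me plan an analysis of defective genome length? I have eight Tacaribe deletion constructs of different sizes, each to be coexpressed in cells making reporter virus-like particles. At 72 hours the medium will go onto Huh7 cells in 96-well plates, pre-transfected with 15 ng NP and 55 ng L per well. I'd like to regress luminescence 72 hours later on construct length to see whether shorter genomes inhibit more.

Change the recipient cells first. Your helper dose largely conceals Tacaribe deletion-genome interference despite reduced minigenome in the medium, so a real length relationship could look flat.

Put every supernatant on untransfected Huh7 cells too, accepting much lower counts. Verify that deletion-free supernatant gives a signal that follows dilution and clearly exceeds both a no-L producer control and carryover, read just after washing. If it doesn't, try area-scaled producer helper doses and titrate. If it does, divide each untransfected reading by the deletion-free value and regress the log ratios on length.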